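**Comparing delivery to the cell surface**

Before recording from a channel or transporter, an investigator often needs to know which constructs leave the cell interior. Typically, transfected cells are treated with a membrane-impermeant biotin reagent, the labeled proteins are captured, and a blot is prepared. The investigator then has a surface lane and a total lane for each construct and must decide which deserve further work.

An empty surface lane is informative only if the protein can be labeled. Sulfo-NHS reagents need accessible extracellular amines, and ordinary loading and leakage controls do not test for them.

Begin with a structural prediction of the actual construct, since even orthologs differ. Look for external lysines that are unburied, clear of the membrane, free of salt bridges and unaffected by your mutations. Then verify that a known surface form labels much more strongly than an ER-retained form.

If these conditions fail, coexpress mCherry fusions, including both control forms, with EGFP-CAAX. Select cells blind and image their edges confocally under uniform settings and threshold rules. For each cell, sum the marker intensity in pixels positive for both colors and divide by the sum in all marker-positive pixels. Compare this Manders coefficient across independent transfections, treating small gaps as ties.

Overlap alone does not prove insertion. Blot isolated plasma membranes from the best candidates, normalize to Na/K-ATPase, and judge contamination with the retained form and an ER marker. Agreement between these two methods outweighs a faint biotinylation band.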